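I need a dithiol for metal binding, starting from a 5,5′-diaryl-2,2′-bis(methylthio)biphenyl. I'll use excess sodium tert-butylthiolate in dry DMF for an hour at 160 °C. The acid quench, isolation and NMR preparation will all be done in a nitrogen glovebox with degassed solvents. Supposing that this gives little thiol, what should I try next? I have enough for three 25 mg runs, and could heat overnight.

Most people would blame air oxidation, but your oxygen-free handling makes that unlikely.

I would look at how much energy you are supplying to remove one small group. Conditions that severe can take off additional pieces, so the desired form dwindles while a smaller relative accumulates. In mass spectrometry, peptides can lose attached sugars, probably while being sprayed and dried in hot gas, and the trimmed molecules get counted as original components.

For you, the additional piece is sulfur. Your conditions can convert this type of biaryl mainly into a dibenzothiophene, with one sulfur gone and the other bridging the rings. Evidence is sparse, and forming an aromatic ring is only a plausible driving force. Having no SH or SMe signals, this product resembles the disulfide, and you could waste your material trying to reduce it or heating for longer.

Before a second run, get a sulfur count on the first, and leave oxidation state until afterwards. Soft-ionization accurate mass should show a drop of 62.019 for dibenzothiophene, compared with 28.031 for dithiol and 30.047 for disulfide. Your NMR may warn you sooner, through weakly coupled bay protons far downfield, around δ 8.2–8.7. If the ring has closed, make one remaining run cooler and the other shorter. No safe temperature is established, so check the sulfur count in both.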